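To show that a drug stops immune cells shedding a receptor, immunologists stain what remains on the surface. Inside mouse tumours, staining can drop despite treatment, probably because the receptor's manufacture and internalisation change too.

Cell biologists likewise judge fluid uptake by the dye that fly cells contain. An actin inhibitor slows both entry and exit, so after long labelling, treated cells look normal. Both measurements reflect several flows at once.

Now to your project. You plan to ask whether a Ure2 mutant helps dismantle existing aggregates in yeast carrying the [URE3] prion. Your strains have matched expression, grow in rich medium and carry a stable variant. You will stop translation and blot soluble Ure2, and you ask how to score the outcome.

Your soluble pool also has an exit, and an exit can hide an inflow. Release corresponds to dye entering, and capture by aggregates to dye leaving, so you could dismiss an active mutant. Shortening the experiment won't separate them, because you have no fresh label to follow.

With weak variants of the Sup35 prion, continuing capture lowers soluble protein, and extra disassembly may merely cancel that fall. For Ure2 this is only a suspicion, so pilot the wild-type time course. Then divide soluble protein after the chase by its starting value, in five or more cultures per strain. Require the mutant's ratio to exceed wild type's, even if it never exceeds 1, and require 3 mM guanidine, which inhibits the disaggregase Hsp104, to bring it down again.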